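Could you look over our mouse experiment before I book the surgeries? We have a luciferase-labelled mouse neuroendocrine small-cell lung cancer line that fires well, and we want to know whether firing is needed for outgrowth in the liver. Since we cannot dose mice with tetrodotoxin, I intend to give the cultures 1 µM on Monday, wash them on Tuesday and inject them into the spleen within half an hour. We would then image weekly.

Replace the pretreatment with inhibition that you can sustain inside the mouse. A day of silencing followed by washing can stimulate these cells and increase liver burden, probably through compensatory hyperactivity. Injecting quickly is unlikely to help, since they can rebound after injection.

1. Express PSAM4-GlyR in your line and verify that uPSEM817 suppresses firing, which depends on the chloride gradient.
2. Set up four groups: cells with and without the channel, each with ligand or vehicle.
3. Give 0.3 mg/kg intraperitoneally, five days a week, from day three. To study seeding, inhibit from injection onward.
4. Test ligand withdrawal in culture, and shorten the dosing gaps if activity overshoots.
5. Compare colonies under vehicle, continuous tetrodotoxin and washout, including non-excitable cells. Follow phospho-CREB before, during and repeatedly after block.

Slower growth confined to channel-bearing tumours given ligand would show that firing promotes outgrowth. The animal evidence is thin, so size the experiment from a pilot. Do not substitute a rest period before injection, because nobody knows how long rebound lasts.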